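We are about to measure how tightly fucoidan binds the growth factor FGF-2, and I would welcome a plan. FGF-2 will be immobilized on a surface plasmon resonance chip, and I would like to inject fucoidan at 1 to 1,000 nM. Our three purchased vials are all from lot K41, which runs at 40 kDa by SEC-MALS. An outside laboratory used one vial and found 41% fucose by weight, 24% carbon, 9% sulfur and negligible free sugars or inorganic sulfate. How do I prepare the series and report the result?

Your material is ready for a standard binding experiment. The time to stop is when a purchased fucoidan is supported only by its label, its size or general carbohydrate infrared bands, since a powder lacking the polymer can have all three. Here, an outside laboratory has shown that lot K41 is rich in fucose and sulfate. Its figures give 2.25 × (9/24), or about 0.84 sulfates per sugar, assuming six-carbon residues with all sulfur present as bound sulfate. The remaining vials share that lot and need no retesting.

1. Dissolve 4.0 mg in running buffer and bring the volume to 10 mL. At 40 kDa, this 0.4 mg/mL stock is nominally 10 µM. Filter it before use.

2. Dilute it tenfold to reach 1,000 nM, or 40 µg/mL. Make six further threefold dilutions to reach about 1.4 nM. Use one batch of buffer throughout to limit refractive index mismatches.

3. Immobilize FGF-2 at low density, and prepare a reference channel with the same chemistry but no protein. Inject heparin as a positive control to confirm that the surface binds.

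4. Find a regeneration condition that restores the baseline, starting with a short pulse of 1 to 2 M sodium chloride.

5. Inject the series with buffer blanks, and repeat a middle concentration at the end to check surface stability. Subtract both the reference channel and the blanks.

6. If the responses reach a plateau, fit them against concentration. Describe the affinity as apparent, because the chains differ in length and one chain may bind several protein molecules.

7. Report the supplier, lot, outside analysis and molecular weight, and give mass concentrations beside the nominal molarities.

The composition data justify calling the material fucoidan, and the injections will tell you whether it binds.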